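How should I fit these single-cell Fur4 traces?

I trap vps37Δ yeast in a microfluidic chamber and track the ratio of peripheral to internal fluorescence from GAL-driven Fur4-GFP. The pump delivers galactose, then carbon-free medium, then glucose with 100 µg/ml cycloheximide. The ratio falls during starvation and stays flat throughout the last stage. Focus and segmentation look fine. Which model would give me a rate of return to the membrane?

Flat traces like these arise when cycloheximide keeps endocytosed Fur4 from recycling, which it does even in vps37Δ. No fit can recover the untreated rate from them.

Reprogram the pump to deliver galactose for 90 minutes, glucose for 20, carbon-free medium for about 60, and finally plain glucose. The first glucose step shuts off the promoter and limits new synthesis. Estimate return from the rise in peripheral signal over the final hour. Send the drug only to a neighboring chamber during refeeding, where it provides a blocked control and checks this explanation on your device.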